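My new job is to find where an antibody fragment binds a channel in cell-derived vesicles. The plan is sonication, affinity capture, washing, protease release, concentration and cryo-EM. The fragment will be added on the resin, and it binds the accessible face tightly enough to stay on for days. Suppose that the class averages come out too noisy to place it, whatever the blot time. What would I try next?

Most people would suspect that the fragment had fallen off, but it stays bound far longer than this preparation takes.

I notice instead that I'm seeking a small detail in a sample whose last step only removes liquid and the smallest solutes. Whatever else is retained gets concentrated too, and diffuse background erases fine features first. My background would probably come from stray cell proteins, membrane debris and protease. I could end up calling the epitope mobile when the images were simply poor.

So my next attempt gets a sizing column. Vesicles can look bad after perfectly thorough washing, and collecting them in the void can greatly improve contrast and distribution, probably by leaving smaller matter in the beads. The bound fragment will travel with them. I'll spin 0.5 ml of concentrated eluate at 10,000g for 2 minutes, inject it on a Superose 6 Increase 10/300 at 4 °C, and pool around 8.5–9 ml. Then I'll bring that to 30 µl and freeze at once, with pre-column sample at matching vesicle concentration to show whether the averages improve.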